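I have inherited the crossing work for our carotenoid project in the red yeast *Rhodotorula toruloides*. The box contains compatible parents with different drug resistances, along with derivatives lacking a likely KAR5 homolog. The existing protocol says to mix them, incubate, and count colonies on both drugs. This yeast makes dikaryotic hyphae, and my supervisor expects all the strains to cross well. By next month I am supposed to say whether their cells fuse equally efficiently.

What must happen before I see a colony? Cells have to fuse, and the product has to grow. Having both resistances in a dikaryon does not ensure the second event. *Cryptococcus deneoformans* also makes dikaryons, but often fuses its nuclei early, and losing KAR5 on even one side leaves a quarter to a third of the colonies, with cell fusion intact in the mutant. I need to measure the two events separately.

First I will find out when our nuclei merge, by giving each parent a different nuclear color and inspecting young fusion products. Only a nucleus containing both colors counts, since a lone nucleus could come from one parent.

If they merge early, I will add plates with three to four times the usual inoculum. That allowance is borrowed, and the connection with timing rests on little comparative evidence, so a pilot dilution series will set my final amounts.

I will run wild type by wild type, mutant by wild type, and mutant by mutant on the same day. I cannot count on rescue by a healthy partner.

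For each, I will divide double-resistant colonies by colonies on drug-free agar, correcting for dilution. Mutant frequency over wild-type frequency gives R.

The measurement that actually answers my supervisor comes next. With one parent fluorescent, I will inspect about 100 pairs connected by conjugation tubes, starting at 24 hours, and record the fraction glowing on both sides. Dividing by the wild-type fraction gives F.

Low F would mean impaired cell fusion. Low R with F near one would suggest that products are lost afterward, and R/F would approximate their relative outgrowth, provided pairs form equally often. Before blaming karyogamy, I will look for accumulating unfused nuclei and watch whether individual products grow. Kar5 could have other jobs here.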